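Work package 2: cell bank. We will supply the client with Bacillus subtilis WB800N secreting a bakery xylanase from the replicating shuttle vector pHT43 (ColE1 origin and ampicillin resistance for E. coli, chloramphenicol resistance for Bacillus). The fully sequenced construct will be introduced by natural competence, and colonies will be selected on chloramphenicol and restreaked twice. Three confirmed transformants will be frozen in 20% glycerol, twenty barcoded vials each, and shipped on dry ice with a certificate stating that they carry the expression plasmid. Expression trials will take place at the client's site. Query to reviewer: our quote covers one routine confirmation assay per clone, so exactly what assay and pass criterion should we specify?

The certificate promises a plasmid, so the assay must distinguish its presence from other ways of becoming chloramphenicol resistant. Two restreaks make mixed colonies and leftover transforming DNA unlikely. Sequencing establishes that the input was correct, but natural competence takes DNA up as single strands and rebuilds the plasmid by recombination, so the input does not guarantee the product.

The host matters here. WB800N derives from a chloramphenicol-resistant strain whose chromosomal cat gene was disrupted with a neomycin marker. Residual cat sequence may therefore offer homology to the marker on pHT43. Recombination could restore chromosomal resistance without retaining the vector, or integrate the vector by a single crossover. These are risks of uncertain frequency, but either product would survive restreaking on chloramphenicol.

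Growth on antibiotic or PCR for cat would pass both. Colony PCR for the xylanase insert would reject a marker-only recombinant but pass an integrant, even with primers spanning a vector-insert junction. Enzyme activity would not locate the gene either. Extracting and digesting plasmid tests for the complete circular map and also reveals substantial deletions. A single integrated copy would not give a clean plasmid pattern from a miniprep. New point mutations are too unlikely to justify spending the one assay on resequencing the insert.

Specify a diagnostic restriction digest of plasmid miniprepped, with lysozyme treatment, from each Bacillus culture used to fill the vials. Pass only clones showing every predicted vector and insert fragment, with no unexplained bands, matching the sequenced construct digested alongside. No recoverable plasmid means failure, regardless of resistance. Chromosomal recombination is a risk rather than a demonstrated fault, and I am confident that a pass supports the certificate.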